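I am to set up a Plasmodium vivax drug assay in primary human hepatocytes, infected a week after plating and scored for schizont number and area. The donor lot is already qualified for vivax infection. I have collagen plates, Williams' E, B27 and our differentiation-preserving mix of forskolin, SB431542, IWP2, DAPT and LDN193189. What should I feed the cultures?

A resistant donor would be the usual fear, but this lot is qualified. What catches my eye is that the handiest recipe earned its reputation on a different outcome from mine. Several signals changed together may hold a cell's identity steady while altering other things that an occupant needs.

Here the recipe was judged on hepatocyte differentiation, and I need parasite growth. With P. falciparum, it does no better than B27 medium and probably gives fewer, smaller schizonts, although IWP2, SB431542 and DAPT each help alone. Nobody knows why, so for vivax I can only suspect that it would leave my untreated controls too weak to reveal inhibition.

I will therefore choose additives singly, by what the parasite does, since neither differentiation nor good ingredients vouch for a blend. Against serum-free Williams' E with B27, I'll try 0.5 µM IWP2, 10 µM SB431542 and 5 µM DAPT separately, refreshed daily from the day after plating. Any mixture must beat both the base and its best ingredient, with the same donor and sporozoite batch.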